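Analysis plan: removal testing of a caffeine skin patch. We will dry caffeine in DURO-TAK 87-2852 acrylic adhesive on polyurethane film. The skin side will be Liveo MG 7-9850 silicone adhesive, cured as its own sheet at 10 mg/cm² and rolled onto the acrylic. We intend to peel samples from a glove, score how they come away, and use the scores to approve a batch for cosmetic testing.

Amend the assembly step. In pirfenidone patches made with these two adhesives, silicone pressed on as a finished sheet stays behind at removal. Spreading it as a liquid on the dried acrylic, above 10 mg/cm², and curing at 80 °C for 20 minutes prevents this. Whether caffeine patches behave alike is unsettled, so peel strips made both ways at about 10 and 20 mg/cm². If pressed strips hold, confirm on excised skin and keep that process. If they shed silicone, adopt liquid coating at a weight that peels cleanly, and assay the caffeine after heating.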